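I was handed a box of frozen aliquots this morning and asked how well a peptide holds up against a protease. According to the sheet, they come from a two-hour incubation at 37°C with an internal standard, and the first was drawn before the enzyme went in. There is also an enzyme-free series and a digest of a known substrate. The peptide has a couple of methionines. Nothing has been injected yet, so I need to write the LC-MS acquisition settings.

Adding oxygen changes a peptide's mass without breaking its backbone. My question is about cutting, so oxidized full-length molecules belong among the survivors. They could make up close to half the material by the last aliquot, and if I acquire only the original mass, I might fit a half-life to cleavage that never happened.

Could I correct with the enzyme-free series? I shouldn't trust that, because oxidation may vary with the enzyme preparation. The reason isn't well established, so I'll check the digests themselves.

I'll start with full scans of the first and final aliquots, looking for fragments and oxygen additions. Then I'll monitor each full-length form at (M + 15.999n + 1.007z)/z, for average mass M, n oxygens and charge z. The sulfoxides will probably elute earlier and need their own integration windows.

For every aliquot, I'll add unmodified and oxidized areas, divide by the standard, and compare with time zero. A level total without fragments supports resistance, provided the known substrate was digested. I'll list the oxidized share separately, since uncut peptide isn't necessarily fully active.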